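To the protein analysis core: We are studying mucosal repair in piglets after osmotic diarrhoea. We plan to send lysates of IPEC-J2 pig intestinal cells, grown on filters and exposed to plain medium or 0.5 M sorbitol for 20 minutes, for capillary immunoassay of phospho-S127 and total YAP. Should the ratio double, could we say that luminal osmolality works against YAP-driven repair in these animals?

Thank you for the outline. Nothing in it ties the severity of the culture treatment to what the animal experiences. When an input feeds both an activating and an inhibiting pathway, its strength can decide which wins, so an exaggerated challenge may misrepresent even the direction of the natural response.

A doubling would describe cells facing an extra 500 mOsm/kg. If the piglets face much less, you could be blaming a signal that assists repair.

Our concern comes from human cell lines, where YAP phosphorylation climbs at 0.2 M sorbitol and above but can drop at 0.1 M, with target genes induced. The drop needs the kinase OXSR1, and it is this gentler dose that matches mouse colon healing after chemical colitis. Findings vary among groups, and neither figure can be assumed for pigs.

Please measure intestinal fluid from affected and healthy piglets with an osmometer at several stages of recovery. Each extra mOsm/kg calls for about 1 mM sorbitol. Send us 20-minute lysates at those doses, along with 0, 0.05, 0.1, 0.2 and 0.4 M, all from equally dense cultures. Keep parallel filters for CTGF and CYR61 RNA, and draw your conclusion from the doses that match the piglets.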